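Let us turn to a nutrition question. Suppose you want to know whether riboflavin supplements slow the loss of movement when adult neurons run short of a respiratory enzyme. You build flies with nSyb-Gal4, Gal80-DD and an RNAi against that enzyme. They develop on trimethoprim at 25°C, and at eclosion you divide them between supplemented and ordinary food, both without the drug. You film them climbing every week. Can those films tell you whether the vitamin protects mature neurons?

A fly geneticist would stop at the rearing temperature. At 25°C, stabilizing Gal80-DD with trimethoprim only partly silences nSyb-Gal4. These animals may have lacked the enzyme since they were larvae, so a vitamin that protects healthy neurons could appear useless because it arrived after the injury.

What you should do is raise both knockdown and control flies on 1 mM trimethoprim at 18°C, from the cross through pupation. At eclosion, move them to 25°C and their assigned diets without trimethoprim. Why does cold help? It probably weakens Gal4 output enough for Gal80 to cope, and it may help cover embryos and pupae, which do not eat. You still need the drug, because cooling alone also leaves leak.

Next, test your starting point. One-day-old flies should climb as well as controls. Look at mitochondria in larval neurons and day-1 brains too, since a fly can eclose successfully, show no reporter signal and still have sick cells.

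Remember that the evidence covers very few genotypes and that some knockdown can remain. Those checks tell you how much to trust your own flies.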